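To trace Listeria through a food plant, microbiologists use a quick PCR test for a gene that marks the lineage of interest. Some members of the very clone being sought have no copy of that gene. Throwing out every negative isolate therefore throws out real matches.

To mix phage genomes in known proportions, sequencing laboratories measure each stock with a fluorescent dye. DNA with heavily modified bases gives too little signal, probably because the modifications hinder the dye, and so its concentration is underestimated. Both methods assume that every version of the target announces itself in the same way.

Try the following exercise.

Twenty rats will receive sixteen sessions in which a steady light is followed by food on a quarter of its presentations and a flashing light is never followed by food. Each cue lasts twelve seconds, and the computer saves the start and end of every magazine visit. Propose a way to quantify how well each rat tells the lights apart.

The solution starts by asking whether all learners announce themselves alike. They do not: under one protocol, some wait inside, some enter repeatedly and some arrive early. Time alone would miss certain learners, as the PCR misses isolates, and understate others, as the dye understates DNA. Sparse rewards happen to favour entries, but counting only those would also lose learning. Nor can you apply a fixed correction, as you might for a DNA stock, because styles shift during training.

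Build a table for each rat, with one row per trial and columns for entries, percentage time, and twelve seconds minus first-entry latency. Enter zeros for trials without activity, and fix a rule for rats already inside. Z-score each column with cues and sessions pooled. Run principal component analysis on each table without cue labels, orienting the first component toward approach. Report its means by cue and session together with all three original measures.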